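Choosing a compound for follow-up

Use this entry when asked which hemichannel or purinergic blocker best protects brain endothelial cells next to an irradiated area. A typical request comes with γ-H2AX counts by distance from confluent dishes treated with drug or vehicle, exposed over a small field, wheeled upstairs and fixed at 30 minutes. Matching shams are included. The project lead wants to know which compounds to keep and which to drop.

1. Before dropping anything, repeat with dishes kept warm and motionless from exposure to fixation. Wheeling probably dilutes the local messengers that cells use to relay damage. The vehicle response can then shrink even millimetres away, leaving a good blocker little to block.
2. Add compounds before irradiation and leave the medium alone, because later additions also stir it.
3. Mark the field with radiosensitive film, so that directly exposed nuclei are excluded.
4. Calculate excess as percent positive minus matched sham percent positive in a predefined band. This removes background, but cannot restore signal lost on the trolley.
5. Include wheeled vehicle dishes and wheeled shams, fixed at the same interval. Stationary excess minus wheeled excess estimates your handling bias. Evidence for the effect is narrow, so no standard factor can repair the old counts.
6. Rank compounds on stationary dishes using protection = 1 − drug excess / vehicle excess. Require a clear vehicle response, since a small denominator makes rankings unstable.
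7. Before attributing protection to bystander signalling, electroporate impermeant calcium or IP3 inhibitors outside the field, with vehicle controls. Drugs in the medium also reach irradiated cells.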